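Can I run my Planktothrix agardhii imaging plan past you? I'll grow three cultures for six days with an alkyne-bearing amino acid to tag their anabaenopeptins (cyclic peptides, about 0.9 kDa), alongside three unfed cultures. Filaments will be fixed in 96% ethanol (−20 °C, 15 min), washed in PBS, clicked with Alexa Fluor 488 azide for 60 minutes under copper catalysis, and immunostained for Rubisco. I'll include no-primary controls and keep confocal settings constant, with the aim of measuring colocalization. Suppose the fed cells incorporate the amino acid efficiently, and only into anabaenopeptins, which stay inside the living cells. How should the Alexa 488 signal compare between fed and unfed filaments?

Cold ethanol fixation was developed for proteins and nucleic acids, and click imaging of amino acid incorporation usually detects newly made proteins. Both rely on the target being large enough to precipitate and stay behind when the membranes are disrupted. Ethanol forms no crosslinks, so a small molecule remains only if it is insoluble or firmly attached to something.

Rubisco meets that requirement, but anabaenopeptins do not. They are about 0.9 kDa and dissolve in alcohols and alcohol-water mixtures, which are routinely used to extract them. The ethanol will open the cells and dissolve the peptides, and the PBS washes, hour-long click reaction and antibody incubations will allow further escape. Cold slows this, but diffusion out of a filament a few micrometres wide needs far less than 15 minutes. A useful signal would require a substantial tightly bound pool, and nothing here suggests one. Since the alkyne enters only anabaenopeptins, there is also no labelled protein to supply a signal.

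What remains will include pigment autofluorescence and nonspecifically bound dye. These should be similar in fed and unfed filaments, but could overlap with Rubisco and produce a plausible colocalization score. The no-primary controls would not reveal the peptide loss.

Fed filaments should therefore show little or no more Alexa 488 signal than unfed ones, despite efficient incorporation, while Rubisco may stain normally. Any faint excess would represent a residual fraction rather than the original distribution. Before imaging, LC-MS of the ethanol, washes and extracted pellet should establish where the tagged peptide goes. Formaldehyde fixation with gentle permeabilisation is worth testing, but needs the same retention check because many anabaenopeptins lack a free amine for crosslinking. If retention stays poor, a photocrosslinkable analogue or Raman imaging of the alkyne in intact cells, if sensitive enough, would be a better route.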